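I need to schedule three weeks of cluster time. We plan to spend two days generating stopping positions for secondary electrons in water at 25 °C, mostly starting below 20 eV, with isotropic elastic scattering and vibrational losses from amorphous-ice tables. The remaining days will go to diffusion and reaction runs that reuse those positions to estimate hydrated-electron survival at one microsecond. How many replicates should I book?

Every replicate will descend from one transport calculation, whose parameters come from a different form of the material. Repetition shrinks random error, but a bias imported at the start passes intact into every run.

Ice elastic values can give too little deflection in the liquid, placing electrons too far from their reaction partners. I would get too little recombination and too much survival, with reassuringly narrow error bars. No one has established why the values fall short, and other labs' findings are mixed, so a check belongs at the front of the schedule.

I'll give the first days to installing liquid-derived elastic mean free paths and their companion angular distributions, since rescaling ice can't be trusted across a whole spectrum. Next come comparisons with photoinjection distances below 2.5 eV and the 7–8 nm root-mean-square radiolysis separation, first at 8–14 eV and then with our full secondary spectrum. Once those agree, I'll generate the positions, run a small chemistry pilot, and set the replicate count from its variance.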